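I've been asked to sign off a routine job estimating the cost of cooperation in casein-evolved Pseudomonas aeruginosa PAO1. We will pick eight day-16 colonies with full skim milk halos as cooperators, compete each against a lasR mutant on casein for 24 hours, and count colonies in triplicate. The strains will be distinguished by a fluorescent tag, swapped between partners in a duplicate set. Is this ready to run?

Most people would ask whether the tag costs fitness, but the swap covers that. I'm less easy about the entry requirement, which takes one visible activity as proof of an entire function. When the function has further requirements, whatever lacks only those looks perfectly healthy. Stem cell workers see pancreatic progenitors that carry both identity markers yet make few insulin-producing cells, possibly because they are partly patterned as intestine.

Our identity marker is the halo, made mainly by LasB protease. The further requirement is the secreted aminopeptidase PaAP, which needs RpoS as well as LasR. By day 16, rpoS mutants may well be present, and they can climb to 25%. Some of our contests could pit cheater against cheater, and we'd report the outcome as the cost of cooperating.

So it isn't ready: normal halos don't exclude isolates that cheat on PaAP. I'll first have all candidates replicated onto ammonium-free M9 plates with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate as sole nitrogen source, beside wild type and an rpoS mutant. Any that grow marginally or not at all in 24 hours at 37°C get replaced. Plates can miss partial mutants, so the chosen eight will also go into the liquid version at OD600 0.05, where they should approach 1.3 in 18 hours. Each must then grow well by itself on casein before we compete it against a lasR mutant matched at psdR, since evolved isolates usually carry psdR mutations that improve peptide uptake and would mask the cost.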